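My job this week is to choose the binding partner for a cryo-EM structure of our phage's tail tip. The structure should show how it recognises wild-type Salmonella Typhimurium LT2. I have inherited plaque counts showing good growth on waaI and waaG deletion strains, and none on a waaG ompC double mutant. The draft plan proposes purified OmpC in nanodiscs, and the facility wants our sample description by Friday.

Choosing OmpC now could give us a structure of an interaction that wild-type infection never uses. Both truncations remove O-antigen along with core sugars, which can uncover OmpC. Our only evidence for the porin comes from that stripped surface. The phage could strictly require a core sugar on smooth LT2 and still give every count I inherited.

I need to change the core while leaving O-antigen attached, so I will do the following before committing.

1. I will delete waaB, which adds the branch galactose Gal II, and complement the deletion. A silver-stained gel must show a ladder like wild type, since thinner coverage could reopen the protein route.
2. I will add ΔwaaL as a rough control with a complete core, and delete ompC in smooth LT2.
3. I will calculate efficiency of plating as mutant titre divided by reference titre, using LT2 for smooth mutants and ΔwaaL for truncations.
4. I will measure adsorption on everything, including strains that plaque well. The adsorbed fraction is 1 − (supernatant titre / cell-free control titre). I will start at 0.01 phage per cell for 20 minutes and adjust from an LT2 time course.
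5. I will preincubate phage with purified LPS. If it binds Gal II, wild-type and complemented LPS should block adsorption, while ΔwaaB LPS should not.

If ΔwaaB is resistant, complementation rescues it, the blocking test agrees and smooth ΔompC stays sensitive, I will propose LPS containing Gal II. If smooth ΔompC is resistant, OmpC has earned its place, possibly alongside LPS. A sensitive ΔwaaB would clear only Gal II and leave the main chain unresolved.

This route switch is known from one phage in one host background, so I cannot assume ours does it. On Friday I will list the partner as provisional.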